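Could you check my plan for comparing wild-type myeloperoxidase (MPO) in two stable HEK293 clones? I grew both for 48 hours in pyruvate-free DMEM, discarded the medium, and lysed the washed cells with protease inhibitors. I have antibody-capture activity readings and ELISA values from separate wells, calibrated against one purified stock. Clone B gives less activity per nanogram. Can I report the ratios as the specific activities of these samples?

Yes, you can. That ratio misleads when secreted MPO sits in culture medium, where hydrogen peroxide inactivates it while leaving it detectable by ELISA. Such experiments need catalase during culture. Your enzyme came from washed cells, so it never sat in the medium, and adding catalase there does not improve intracellular specific activity.

Confirm that your readings fall within both standard curves, calculate 100 × active MPO / total MPO, and compare the clones across independent cultures. Label the result as intracellular relative specific activity.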